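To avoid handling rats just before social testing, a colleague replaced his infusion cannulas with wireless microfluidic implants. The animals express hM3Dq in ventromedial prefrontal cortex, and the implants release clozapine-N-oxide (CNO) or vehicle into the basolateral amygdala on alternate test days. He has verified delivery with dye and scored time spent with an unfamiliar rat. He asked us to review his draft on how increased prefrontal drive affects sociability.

The implant's outlet sits among axon terminals, far from the cell bodies that hM3Dq is known to excite. However the drug arrives, terminal hM3Dq can reduce transmission, by roughly a third in slices of this pathway. His "increased drive" could be partial inhibition. Support for this is limited and laboratories disagree, so he needs his own measurement.

He should prepare rats expressing channelrhodopsin with or without hM3Dq and wait about six weeks. In amygdala slices lacking prefrontal cell bodies, he should evoke excitatory currents of about 100 pA at −70 mV in picrotoxin, using paired flashes 50 ms apart every 30 seconds. After five stable minutes, he should add 10 μM CNO, average the last five minutes, and apply a two-sided test to 100 × (CNO − baseline)/baseline. A shrinking first current with a rising second-to-first ratio suggests less release. Controls should show neither change.

The draft can describe activation only if transmission rises. It also needs receptor-free animals given both treatments, and locomotion scores, because movement affects social contact.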